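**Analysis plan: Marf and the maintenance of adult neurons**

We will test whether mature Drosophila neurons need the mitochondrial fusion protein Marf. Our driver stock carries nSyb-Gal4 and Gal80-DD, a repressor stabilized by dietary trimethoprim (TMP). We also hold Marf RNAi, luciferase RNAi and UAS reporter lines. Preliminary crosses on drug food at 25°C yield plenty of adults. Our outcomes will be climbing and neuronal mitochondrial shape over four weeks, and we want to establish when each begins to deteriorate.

The natural first choice is to keep rearing at 25°C, withdraw TMP at eclosion and attribute every deficit to adult knockdown. However, Gal80-DD leaves substantial nSyb-Gal4 activity at that temperature. Flies can emerge already injured, which would resemble rapid degeneration. We will therefore combine TMP with cool rearing, which probably lowers Gal4 output enough for the repressor to contain it.

1. We will vortex solid TMP into molten food at 50°C to 1 mM (0.29 g/L), storing it covered at 4°C for no more than a week.
2. Both crosses will develop on this food at 18°C through pupation, which takes about three weeks.
3. Newly eclosed adults will move to plain food at 25°C.
4. We will measure climbing on day 1 and weekly, using at least five cohorts of 10–15 males per genotype. The cohort will be the unit of analysis.
5. We will score mitochondrial fragmentation in larval neurons at both temperatures, each with and without TMP, and then in day-1 and older brains.
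6. Reporter immunostaining on days 1 and 7 will verify induction.

**Decision rule.** We will examine day 1 before interpreting the time course. Climbing and mitochondria that start near control values and subsequently worsen will support an adult requirement. An initial deficit will be treated as probable developmental leak. Good eclosion or an undetectable reporter will not override that judgment, since both can accompany RNAi damage. Neither will whole-head qPCR, in which non-neuronal tissue dilutes the knockdown.

**Limitations.** Support for this schedule is narrow and includes no direct measurement of knockdown, so step 5 serves as our own validation. Mild defects may persist, and we will describe developmental knockdown as strongly reduced if the checks pass. Controls will undergo the same antibiotic exposure and temperature shift.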